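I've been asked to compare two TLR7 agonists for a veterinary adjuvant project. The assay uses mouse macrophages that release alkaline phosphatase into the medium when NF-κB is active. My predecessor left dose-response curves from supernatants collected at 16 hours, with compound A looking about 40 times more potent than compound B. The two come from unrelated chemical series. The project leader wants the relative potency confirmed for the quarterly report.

An EC50 from an accumulating reporter depends on when the medium was collected. A slow starter can go on gaining apparent potency long after its rival levels out, so our 40-fold might be much larger or smaller on another schedule. I can't predict how much for TLR7 without measuring it.

I'll therefore repeat the complete titrations side by side at 8, 16 and 24 hours, with two extra logs of dilution, checking for both plateaus in the earliest samples. Each collection gives a ratio, EC50_B / EC50_A. Each agonist gives a shift, S = early EC50 / late EC50. Over independent experiments, I'll test whether log(S_A / S_B) departs from zero, and sample further if it does to see whether the ratio settles.

To see which starts first, I'll track phospho-p65 against a loading control from minutes to several hours, using each agonist's 16-hour EC80.

Matching shifts would justify one figure for 8 to 24 hours. Unequal shifts mean the report must list every ratio beside its collection time.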